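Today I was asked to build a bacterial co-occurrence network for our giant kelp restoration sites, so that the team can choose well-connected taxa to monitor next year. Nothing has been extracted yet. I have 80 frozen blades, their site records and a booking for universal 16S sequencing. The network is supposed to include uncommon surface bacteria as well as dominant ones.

I should wash these blades and extract the released bacteria without beads. Swabs break host cells, and soil kits can increase chloroplast reads, causing dropouts that distort my network.

I will shake tissue in sterile PBS with 1% detergent–enzyme remover (BFR Peroxyvir; 180 rpm, 25 °C, two hours), clear it (15 minutes, 300 × g), and pellet the supernatant's cells (10 minutes, 10,000 × g, 4 °C). QIAamp Fast DNA Stool comes first, since inhibitor removal outranks yield for kelp. Evidence is narrow, so I will check chloroplast fractions and agreement in triplicates, alongside blanks.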